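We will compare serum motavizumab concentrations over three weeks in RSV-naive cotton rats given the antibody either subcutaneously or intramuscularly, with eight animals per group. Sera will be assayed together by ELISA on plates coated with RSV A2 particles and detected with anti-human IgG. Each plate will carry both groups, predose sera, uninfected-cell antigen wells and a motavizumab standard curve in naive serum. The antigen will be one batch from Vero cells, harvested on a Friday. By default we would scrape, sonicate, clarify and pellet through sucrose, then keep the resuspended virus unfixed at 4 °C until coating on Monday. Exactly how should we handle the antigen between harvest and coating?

The main question is what three days at 4 °C can change that your assay would notice. RSV loses infectivity readily, and its F protein tends to flip from the prefusion to the postfusion form during handling and storage. A substantial fraction could convert over a weekend, which would matter for a prefusion-specific antibody. Motavizumab, however, binds antigenic site II, which is present in both forms, and binding does not require infectious particles. Conversion should therefore cost you little signal.

Proteolysis and aggregation could reduce the amount of F that coats, but both should be modest in clarified, sucrose-pelleted material kept cold for about 72 hours. Even a loss of, say, a quarter would affect standards and samples alike, because they share one antigen batch and the same plates. It would slightly alter the working range without biasing the comparison of routes. Sensitivity should also be ample: with a dose in the milligram per kilogram range, you would expect micrograms per millilitre in serum, and a few half-lives would still leave you well above an ELISA's usual nanogram per millilitre limit.

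Vero-grown virus carries largely truncated G, but your target is F. Residual cell material is covered by the uninfected-antigen wells, and serum effects by the predose samples and the standards in naive serum. The animals have no RSV antibodies to compete for the coating. Fixing could modify the epitope, while freezing would add a thaw to solve a problem you do not have.

So keep your default. On Friday, scrape, sonicate on ice, clarify and pellet through sucrose, then resuspend in your usual sterile, protein-free buffer. Hold it capped and unfixed at 4 °C, mix it to an even suspension on Monday, and coat all plates from the same dilution, handling it as infectious throughout. The weekend hold poses a negligible risk to your comparison.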